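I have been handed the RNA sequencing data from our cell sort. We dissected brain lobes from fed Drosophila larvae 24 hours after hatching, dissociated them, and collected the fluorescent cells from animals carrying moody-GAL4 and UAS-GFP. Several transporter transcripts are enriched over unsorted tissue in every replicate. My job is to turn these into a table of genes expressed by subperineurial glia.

The sorter collected whatever glowed. At this age, moody-GAL4 labels most subperineurial glia but also almost half of neuropil glia, so each transcript could come from either or both. Every replicate shares that mixture. Those proportions rest on limited evidence, so I will cross our driver to UAS-histone-RFP, stain matched lobes for the glial marker Repo, classify glial nuclei by position, and count the labeled ones in each class. Until I localize individual transcripts, my table will say "enriched in moody-GAL4-expressing cells" and name every substantially labeled population.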